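Tests that share a weak step can agree and still be wrong. When ancestral proteins are reconstructed from too few modern sequences, a mutation that arose several times can look like one ancient event. Alternative reconstructions from those sequences inherit the same gaps, so they can repeat the false date. Their agreement says little about the input they all used.

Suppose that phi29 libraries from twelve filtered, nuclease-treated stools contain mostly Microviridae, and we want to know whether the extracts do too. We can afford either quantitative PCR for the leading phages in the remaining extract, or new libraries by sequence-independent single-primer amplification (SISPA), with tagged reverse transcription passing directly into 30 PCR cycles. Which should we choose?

New libraries would retain a step from the old ones, random priming, much as the reconstructions retain their sequences. Phi29 favours the small single-stranded circles of Microviridae. SISPA may favour them too, probably because single strands accept primers while duplexes stay closed. An exaggerated share would then appear verified.

Even without second-strand synthesis, direct SISPA can return as high a Microviridae share as phi29, so the swap cannot test for an artifact. Findings differ among laboratories, which makes a local check necessary. Choose quantitative PCR on the unamplified extract. Measure the leading Microviridae and several double-stranded phages against standards, and compare their copy ratios with the length-corrected read ratios.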